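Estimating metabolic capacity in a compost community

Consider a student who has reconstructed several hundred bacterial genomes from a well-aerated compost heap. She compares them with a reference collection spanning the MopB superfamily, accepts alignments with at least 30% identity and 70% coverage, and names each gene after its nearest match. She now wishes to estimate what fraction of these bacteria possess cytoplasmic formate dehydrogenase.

The heap is well aerated, so many of its bacteria will carry respiratory complex I. One subunit of that complex, Nqo3 or NuoG, shares the MopB fold and N-terminal iron-sulfur domains of NAD-dependent formate dehydrogenases but lacks their metal cofactor. Because a single missing ligand has little effect on a score, a substantial share of her hits could be NuoG, even if her collection includes it. The size of this error is not well established, and she must measure it herself in five steps.

First, she searches the nucleotide sequences and translates each matching gene in full. Automated annotations often end selenoproteins at the selenocysteine codon, the very position she needs to preserve.

Second, she aligns every candidate with characterized enzymes and cofactor-less relatives. Including them all matters most, since checking only borderline hits leaves high-scoring NuoG in the count. An enzyme of known structure identifies the metal-ligand column and separates it from the iron-sulfur cysteines.

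Third, she keeps sequences showing cysteine or selenocysteine in that column and removes those that align well but show neither. Fragments and uncertain alignments are recorded as unresolved.

Fourth, she compares these decisions with a tree and the surrounding genes. Formate dehydrogenase partners favor the enzyme, whereas a complex I operon indicates NuoG. Finding many genomes with complex I but no apparent NuoG suggests misassignment and calls for broader references.

Fifth, she calculates prevalence as n/N, where n is the number of genomes with at least one kept sequence and N is the number examined. She presents it with and without unresolved candidates, gives the share of hits removed, and revises the family ranking.

Before these steps, she has counted formate dehydrogenase-like or Nqo3-like homologs, which gives only an upper bound on detected carriers. Afterward, substrate, activity and reaction direction still require other evidence. Nor can she apply this residue rule throughout the superfamily: some members use serine or aspartate, and AioA and IdrA function with no protein ligand to the metal.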